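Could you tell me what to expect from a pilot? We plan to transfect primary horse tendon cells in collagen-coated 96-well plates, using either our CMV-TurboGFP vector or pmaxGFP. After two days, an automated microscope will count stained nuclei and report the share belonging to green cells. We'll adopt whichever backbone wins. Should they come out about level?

Your two backbones will be seen by means of different proteins, so they may not be equally detectable. When detectability feeds into a score, the better-observed group seems to have more of whatever is being scored. Brain imaging has this trouble: following too few neurons depresses estimates of how strongly activity spreads, so similar animals can appear different.

Your microscope calls a cell green only above a threshold. A dimmer protein would leave more expressers below it, and could cost a good backbone the contest.

I suspect that pmaxGFP will lead. In other cells, replacing its reporter with TurboGFP, a close but nonaggregating relative, lowers percent positive as well as brightness. I can't promise that for tendon cells under your microscope, but one construct should settle it. Move your TurboGFP and its translation start context into the kit backbone, replacing the original reporter. Transfect all three plasmids at equimolar doses on several days. The two kit-backbone versions should reveal any reporter effect. Choose your backbone from the two that carry TurboGFP.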